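Long nerve branches on an ageing mutant fly's flight muscles are easily misread as healthy. The usual stain marks membrane whether or not its synapses survive, so branches can lengthen while connections decay. Staining synaptic proteins reveals the loss. In general, a structure can be present without meeting the final requirement for its job.

**Exercise**

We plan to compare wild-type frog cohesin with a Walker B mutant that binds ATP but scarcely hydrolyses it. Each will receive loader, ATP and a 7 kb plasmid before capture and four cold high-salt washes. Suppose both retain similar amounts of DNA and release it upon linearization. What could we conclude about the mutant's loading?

**Solution**

Trapped DNA, like stained membrane, establishes presence. Ring entry, like an intact synapse, needs its own evidence, so calling the mutant competent may overrate it.

Fission yeast cohesin that cannot hydrolyse ATP already encircles DNA together with its loader. This intermediate passes both the cold salt and linearization tests. The frog mutant may do likewise, leaving its loading unresolved.

Incubate washed beads in nucleotide-free 500–750 mM NaCl at 32°C. An hour removes the yeast intermediate and preserves completed loading, but frog proteins need a time course. If the mutant is stalled, its DNA should emerge intact in the supernatant, with cohesin still on the beads, while wild type keeps most of its plasmid.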